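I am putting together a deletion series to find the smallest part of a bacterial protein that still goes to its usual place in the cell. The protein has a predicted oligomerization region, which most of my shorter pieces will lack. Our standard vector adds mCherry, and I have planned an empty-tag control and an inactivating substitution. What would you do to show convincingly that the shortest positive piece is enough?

Make your sufficiency test with superfolder GFP carrying the monomerizing V206K change. Beside it, run otherwise identical fusions to the dimerizing V206A and N149Y variants, matching protein abundance and imaging each tag alone.

The reason is that mCherry can apparently pair fragments and replace a deleted oligomerization region, though how often is unknown. Both your controls could look perfect while this happens.

Localization with V206K shows that no added dimerizer is required. Localization only with the dimerizing variants, with free tags diffuse, means your piece is sufficient when dimerized. Data from mCherry alone leave that distinction unresolved.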